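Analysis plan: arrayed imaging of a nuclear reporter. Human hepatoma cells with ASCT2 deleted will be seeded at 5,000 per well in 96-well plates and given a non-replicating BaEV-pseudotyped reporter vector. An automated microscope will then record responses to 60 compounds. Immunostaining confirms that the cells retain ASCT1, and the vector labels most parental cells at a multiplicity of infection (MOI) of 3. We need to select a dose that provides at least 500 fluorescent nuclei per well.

Most people would first try MOI 5 or 6, reasoning that one of the two receptors remains. That could leave only a handful of fluorescent nuclei per well. Parental cells take up BaEV vectors mainly through ASCT2, and human ASCT1 alone can give an effective titre a thousandfold lower. Neither ASCT1 staining nor visible cell fusion establishes efficient entry.

Before committing compounds, we will image a dose series on the assay clone, parental cells and cells lacking both transporters, using identical handling and thresholds. We will pool enough wells to count about 100 positive nuclei in the assay clone at each dose. Its positive fraction minus that of the double knockout gives f, from which relative efficiency is r = −ln(1 − f)/MOI.

Our target is f = 0.10, which requires an MOI of about 0.105/r. We will accept that dose only if it falls within the tested range. Otherwise, we will deliver the reporter with VSV-G. The thousandfold estimate has a narrow evidence base, and this pilot will check it in hepatoma cells.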